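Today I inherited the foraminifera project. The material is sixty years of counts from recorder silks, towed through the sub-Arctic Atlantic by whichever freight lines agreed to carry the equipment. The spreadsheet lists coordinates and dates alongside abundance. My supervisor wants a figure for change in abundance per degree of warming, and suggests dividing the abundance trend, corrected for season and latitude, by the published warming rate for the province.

The freight lines chose the tracks, so the water being sampled may have moved over time. That puts my denominator in doubt. Bias is roughly spatial gradient times positional drift: a hypothetical shift into water 1°C colder over sixty years contributes about −0.017°C annually, enough to erase regional warming. Correcting for latitude would miss an east–west shift. In the sub-Arctic, I should expect that these samples may have seen no warming at all.

I need one temperature grid used twice, once complete for the province and once restricted to our sampled cells and months, weighted like the counts. If much of the province is icebound or far from any track, I will narrow both the region and my claim. For each version I will regress temperature on month, centered latitude and year, then compare year slopes and intervals.

A mismatch would not prove route drift, so I would plot longitude through time and retry with consistently visited cells. Unless the slopes agree, I will drop the per-degree figure and describe abundance change along the sampled tracks.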